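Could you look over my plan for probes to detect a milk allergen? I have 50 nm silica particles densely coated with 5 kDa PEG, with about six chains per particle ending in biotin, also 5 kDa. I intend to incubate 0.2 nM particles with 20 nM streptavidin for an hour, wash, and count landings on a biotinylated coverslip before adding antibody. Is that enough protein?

Probably not. Neighbouring chains of equal length largely bury the biotin, which can slow association to 10²–10³ M⁻¹s⁻¹. Most particles would then stay empty despite your hundredfold excess.

Keep the 5 kDa tether and switch the background to 3 kDa. Load at 20, 200 and 2,000 nM, wash, and compare initial landing rates at equal particle concentrations, subtracting a blocked control and staying well below the transport limit. Divide each rate by the plateau rate to estimate occupancy. These kinetics were inferred on gold, so include your original recipe to check them on silica.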